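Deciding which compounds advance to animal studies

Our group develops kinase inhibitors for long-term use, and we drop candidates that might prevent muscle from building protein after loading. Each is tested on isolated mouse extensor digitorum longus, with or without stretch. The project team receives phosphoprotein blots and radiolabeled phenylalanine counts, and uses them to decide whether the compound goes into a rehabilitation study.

1. Require data collected in high-glucose DMEM (25 mM glucose). Krebs-Henseleit buffer, even with glucose and 1× MEM amino acids, can hide the synthesis response, making harmless and harmful compounds look alike.
2. Confirm that stretch raises incorporation with vehicle alone. Phosphorylation cannot qualify the assay, because it can rise while synthesis stays flat. This check also matters because the evidence on media is limited.
3. Standardize exposure so that runs are comparable. Preincubate for 30 minutes, then apply intermittent 15% stretch for 90, changing medium half-hourly. Label during the final half hour with 2.7 mM phenylalanine containing ³H-phenylalanine at 10 µCi/mL.
4. Divide cpm per mg of washed, acid-precipitated protein by medium cpm per nmol phenylalanine and by 0.5 hours. This corrects for tracer differences between baths.
5. Compare drug-treated stretched muscles with drug-treated resting ones, since a compound may lower only the baseline.
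6. Advance or reject compounds only when the vehicle group responds. Otherwise there was no response to block, and the medium needs examining first.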